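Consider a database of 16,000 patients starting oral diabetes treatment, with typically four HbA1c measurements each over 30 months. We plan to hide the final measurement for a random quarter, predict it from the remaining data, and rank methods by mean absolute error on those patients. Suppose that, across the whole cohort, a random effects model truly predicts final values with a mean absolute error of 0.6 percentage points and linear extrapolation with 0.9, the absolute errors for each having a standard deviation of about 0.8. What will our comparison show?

I start with what the score responds to, which is the average distance between predicted and recorded final HbA1c in 4,000 randomly chosen patients. That distance includes assay noise, real changes in glycaemic control and each method's own error. All of those are already contained in the stated cohort values of 0.6 and 0.9, so what remains is whether the draw could create or conceal the gap.

Could I happen to withhold patients who suit one method unusually well? With a standard deviation of 0.8, each mean absolute error has a standard error of 0.8 divided by the square root of 4,000, or about 0.013. If the two methods' errors were independent, their difference would have a standard error of about 0.018. They are scored on the same patients, and an erratic patient will tend to defeat both, so the real figure is probably smaller. Even with the least favourable correlation, it could only reach about 0.025.

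If the methods were really equally accurate, I would therefore expect differences within roughly 0.04 of zero. The gap of 0.3 is about seventeen standard errors, or twelve in the worst case. A few wild extrapolations will skew the errors, but they are already reflected in the standard deviation, and 4,000 patients should average them out well.

I also wonder whether hiding the values weakens the model enough to matter. It removes only about 4,000 of 64,000 measurements, so the population parameters will barely move, and both methods retain each patient's earlier readings.

I expect the comparison to rank the random effects model clearly first, with a mean absolute error of about 0.60 against 0.90 percentage points, each within roughly 0.025 in 95% of draws. Its advantage should be about 0.30, give or take 0.04, and another random quarter would give essentially the same result.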